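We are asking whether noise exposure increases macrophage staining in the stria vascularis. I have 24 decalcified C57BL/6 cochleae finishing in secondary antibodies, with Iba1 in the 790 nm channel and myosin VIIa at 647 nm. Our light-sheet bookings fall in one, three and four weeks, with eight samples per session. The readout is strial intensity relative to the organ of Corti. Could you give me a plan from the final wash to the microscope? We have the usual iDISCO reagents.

Let those bookings decide the clearing medium. The usual route ends in dibenzyl ether (DBE), where your dyes may well survive, but after one to two weeks the stria acquires nonspecific fluorescence at 647 nm and, almost invariably, at 790 nm. It could outshine Iba1 and inflate your later ratios. Shuffling the imaging order will not remove it, and neighbouring tissue cannot supply a correction for something so local.

I would use ethyl cinnamate (ECi), in which signal and background hold steady for several weeks.

1. Try one cochlea first to confirm that Iba1 is detectable, since ECi leaves more strial pigment.
2. Keep all incubations still, as rocking can rupture the organ of Corti. Just invert occasionally while dehydrating.
3. Trim spare bone and vessels. Embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
4. Give an hour each in 20, 40, 60, 80 and 100% ethanol, then a night in fresh 100%.
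5. Move directly into ECi at least overnight, and store dark at room temperature.

If pigment hides Iba1, use DBE for eight samples at a time, starting dehydration about three days before their session. Follow with 2:1 dichloromethane to ethanol for three hours, two 15-minute changes of pure dichloromethane, and about a day in DBE. Image within a week, first equilibrating for at least an hour in ECi if the chamber contains it. The others can wait uncleared in PBS with azide, dark at 4 °C. That hold is sensible but untested, and prolonged ECi storage after DBE is untested too.

On either route, take no-primary controls through the same schedule and plot each region's intensity against storage time, channel by channel. A strial rise in those controls marks your storage limit. Do include them, because these timings rest on limited qualitative observation.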